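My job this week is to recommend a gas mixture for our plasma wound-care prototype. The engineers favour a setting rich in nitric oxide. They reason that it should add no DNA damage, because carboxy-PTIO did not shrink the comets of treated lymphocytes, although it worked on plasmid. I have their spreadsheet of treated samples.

Ordinarily I would read no rescue as no involvement, but that overlooks damage from the scavenger. Even while sparing naked DNA, carboxy-PTIO can bring lymphocyte comet scores to some 60% unaided, and adding plasma changes nothing. Findings differ elsewhere, including apparent protection in other cells and assays, so I must check here. I will request untreated lymphocytes, embedded and incubated exactly as before, with scavenger, vehicle or buffer. If the scavenger raises damage, we need gentler conditions that still work, or another reagent. For now, this spreadsheet cannot support their gas choice.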